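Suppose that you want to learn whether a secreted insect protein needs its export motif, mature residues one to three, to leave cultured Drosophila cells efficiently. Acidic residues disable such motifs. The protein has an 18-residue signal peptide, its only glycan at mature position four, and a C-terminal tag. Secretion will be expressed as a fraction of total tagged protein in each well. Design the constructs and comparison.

Model answer. Uneven transfection is the usual concern, but normalising within each well largely deals with it. The harder problem is that the target adjoins another functional element. Sites often depend on their surroundings, so destroying one can silently impair the next. Thus, replacing phosphorylation sites with alanine can weaken a neighbouring binding motif, probably through lost flanking contacts, making phosphate seem more necessary than it is.

Here the vulnerable element is the sequon. If its glycan assists secretion, losing it would inflate the apparent need for the export motif.

In vitro, acidifying the residues between the cleavage site and a close sequon can abolish glycosylation with cleavage preserved, although the receptor-binding wild type is glycosylated. Some acidic mutants in human cells are glycosylated, so in fly cells this is a possibility to test.

I would build wild type, the acidic mutant and an asparagine-to-glutamine version of each, then blot lysates with and without PNGase F. A mutant lacking its glycan should match both glutamine constructs, 2–3 kDa below wild type, and not shift on digestion. If so, I would establish that the glycan-free protein with its motif intact is still secreted, and measure the motif's contribution against the double mutant.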